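An uncleavable receptor is built to test whether signaling needs cleavage. A domain swap that achieves this for the fly receptor Robo1 fails in its relative Robo3, for unknown reasons, and also abolishes binding to a partner that promotes surface display. Poor signaling could thus make cleavage seem necessary.

Removing lysines from a reporter is similarly meant to do one thing: spare ribosome-stalled chains from destruction so that their aggregation can be seen. Lysine-free GFP, however, is also scarce, possibly because it misfolds, and aggregation may be missed. An alteration's purpose does not limit its consequences.

**Worked case**

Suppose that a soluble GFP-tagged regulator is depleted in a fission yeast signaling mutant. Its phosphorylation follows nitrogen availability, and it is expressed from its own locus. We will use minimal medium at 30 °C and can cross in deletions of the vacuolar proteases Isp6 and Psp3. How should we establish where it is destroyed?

Like the swap and the lysine substitutions, these deletions have an intended effect, here blocking digestion, and room for another, here disturbing nutrient signals. If those signals destabilize the regulator, its recovery would be misread as direct vacuolar turnover. Because this side effect lies in the cell's physiology, redesigning the fusion is not the remedy.

In budding yeast, deleting the protease gene PEP4 can restore a protein that shows no sign of entering the vacuole, possibly through such signaling. Whether fission yeast does likewise needs checking. Image the protease-deficient mutant with a vacuolar stain, where a direct substrate should fill the lumen. In protease-competent cells, look for vacuolar fluorescence and free GFP near 27 kDa. Use phosphatase-treated and untreated extracts to see whether rescue changes phosphorylation. If the recovered protein is cytoplasmic, leave its degradation site open.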